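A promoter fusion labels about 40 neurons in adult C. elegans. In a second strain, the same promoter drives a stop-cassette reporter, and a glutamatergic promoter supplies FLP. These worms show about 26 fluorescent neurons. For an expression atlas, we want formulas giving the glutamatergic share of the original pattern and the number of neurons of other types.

Let the original pattern contain P cells, of which G are glutamatergic. The second strain has different transgenes, so it may miss M of those and label X others, including cells outside that pattern. Its count is I = G − M + X.

Thus I/P errs by (X − M)/P, and P − I errs by M − X. Neither total reveals X, which could be large, so neither result is justified.

Instead, cross a validated glutamatergic marker of another colour into the original strain. Count double-positive cells D and parent cells P within each worm, then use D/P and P − D.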